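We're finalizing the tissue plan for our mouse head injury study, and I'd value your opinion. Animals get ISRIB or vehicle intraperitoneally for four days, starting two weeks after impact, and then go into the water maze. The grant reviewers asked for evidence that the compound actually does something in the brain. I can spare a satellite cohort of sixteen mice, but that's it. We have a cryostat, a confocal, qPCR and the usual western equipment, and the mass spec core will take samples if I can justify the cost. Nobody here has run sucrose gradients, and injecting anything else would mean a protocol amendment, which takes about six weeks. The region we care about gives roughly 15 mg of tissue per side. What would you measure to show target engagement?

I'd measure ATF4 protein by western, supported by qPCR of its targets. ISRIB acts downstream of eIF2α phosphorylation, so phospho-eIF2α can show that injury activated the pathway, but needn't fall with treatment.

Use four sham vehicle, six injured vehicle and six injured ISRIB mice. Dose as in the main study, skip the maze, and collect two to four hours after the last injection. Dissect quickly and snap freeze. Powder each ipsilateral sample frozen, using about 10 mg for protein, with protease and phosphatase inhibitors, and 5 mg for RNA.

ATF4 is faint in brain, so validate the antibody beforehand and include lysate from stressed cells. For qPCR, combine Trib3, Chac1, Ddit3, Asns and Eif4ebp1 into one prespecified score. Atf4 mRNA is less useful because regulation is mainly translational.

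The main risk is having too little induction at this stage to see suppression, so check any banked injured tissue first. If activation is confined to a few cells, RNAscope on cryosections would serve better than homogenates.

Unchanged ATF4 wouldn't prove inactivity, since in cultured neurons ISRIB can partly restore translation while barely lowering it. That varies and may not apply in brain, so check by saving a thin slab before powdering and staining ATF4 with NeuN and GFAP to score neurons and glia separately.

Also collect plasma, perfuse with saline if your protocol allows, and send neighboring brain from the treated mice for LC-MS, with vehicle tissue as blanks. That shows exposure rather than engagement, but justifies its cost by telling you whether a flat ATF4 result reflects poor delivery.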